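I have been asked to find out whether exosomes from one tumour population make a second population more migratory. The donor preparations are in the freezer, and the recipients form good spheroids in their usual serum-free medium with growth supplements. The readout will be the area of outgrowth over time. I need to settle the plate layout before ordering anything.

What would I conclude if I added exosomes and nothing changed? Very little. The recipients make exosomes themselves, and their medium contains strong growth factors even without serum. They may have no capacity to respond further. My first plate should therefore ask whether donor exosomes restore migration after I turn down the recipients' secretion.

First, I'll titrate the neutral sphingomyelinase inhibitor GW4869 in this line, trying 10–20 µM and choosing a dose that preserves viability for the full assay.

Second, I'll confirm that vesicle release per cell drops. Other routes remain, so I expect a third or more to persist. If no tolerated dose lowers it, this design can't answer the question.

Third, I'll plate four groups with matched DMSO. A gets vehicle and plain liposomes, B gets vehicle and donor exosomes, C gets GW4869 and liposomes, and D gets GW4869 and donor exosomes.

Fourth, I'll dose 10 µg/mL of exosomal protein from untreated donors at plating and every 48 hours, never withdrawing the inhibitor, and image daily for up to seven days.

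Fifth, I'll normalise areas to time zero. My primary comparison is rescue, D − C. Simple addition is B − A, and inhibition is A − C. If inhibition is clear, the fraction rescued is (D − C)/(A − C). Testing (D − C) − (B − A) across independent experiments will tell me whether suppression unmasked a response.

Rescue alone would mean that donor exosomes support migration when the recipients run short. To call them special, I'd have to compare equal amounts of the recipients' own exosomes under inhibition. Slowing without rescue might reflect altered ceramide metabolism, so I'd follow that with RAB27A knockdown.

This approach has little validation, and saturation is only a plausible account. I'll also check a mock isolate from cell-free medium, measure proliferation and try reduced growth factors.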